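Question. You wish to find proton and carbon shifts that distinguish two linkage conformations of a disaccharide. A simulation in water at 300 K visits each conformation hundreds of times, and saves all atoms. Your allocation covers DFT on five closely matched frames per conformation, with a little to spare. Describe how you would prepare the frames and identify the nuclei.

Model answer. Poor sampling of the linkage is unlikely, given hundreds of visits.

The difficulty is that very few frames must represent rapidly changing surroundings. An error common to two groups disappears on subtraction, but one that varies between samples broadens both groups until they overlap. Retaining each frame's hydration shell would introduce the second kind, so informative nuclei could be rejected.

In disordered peptides, explicit waters can remove most discrimination at this sample size. Findings vary between laboratories, and for a sugar this is only a suspicion.

I would therefore relax each frame with PM7 inside frozen waters, delete them, and calculate shieldings in continuum alone, tolerating poorer absolute shifts for exchangeable protons. I would screen all nuclei regardless of type, selecting those whose means differ by over 3.29 pooled standard deviations. The spare allocation would go on repeating one conformation's frames with waters retained, which should show a wider spread if the suspicion is right.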